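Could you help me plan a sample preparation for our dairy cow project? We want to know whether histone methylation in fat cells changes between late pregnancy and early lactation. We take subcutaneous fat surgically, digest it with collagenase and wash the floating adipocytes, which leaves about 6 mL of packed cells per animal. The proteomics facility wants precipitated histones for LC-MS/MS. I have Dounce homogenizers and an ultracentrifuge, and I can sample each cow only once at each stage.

Most people would begin by purifying nuclei to get rid of the fat. With mature adipocytes, that can cost half or more of the obtainable protein, and the loss varies between samples. Put the whole cells straight into acid instead. They are almost entirely lipid, so there is probably little cytoplasmic protein to remove. Most nonbasic proteins precipitate in acid, and the oil floats.

1. Drain the wash medium thoroughly and add 0.33 M (0.66 N) sulfuric acid. The best volume is unsettled, so start with 6 mL for 6 mL of cells.
2. Record the final concentration, counting only water as diluent: 0.33 M × acid volume / (acid volume + residual aqueous volume). With 0.6 mL of residual water, you would have 0.30 M.
3. Homogenize at once with five Dounce strokes.
4. Centrifuge for 10 minutes at 250 × g and take off the oil.
5. Resuspend the pellet in the aqueous layer and move both to a clean tube. Either may hold histones.
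6. Rotate slowly at 4°C for 2 hours.
7. Centrifuge at 100,000 × g for 60 minutes at 4°C.
8. Precipitate the supernatant with 25% trichloroacetic acid, then measure the redissolved protein by Bradford assay against albumin.

As a planning figure, human cells give around 10 µg per mL of cells. Histones should account for about two-thirds of the Coomassie staining, although comigrating proteins such as globins can flatter that estimate. Add chromatography if the facility needs cleaner material.

The supporting evidence is narrow and comes from human cells, so practice on spare fresh bovine adipocytes. Split them between a few acid volumes, then immunoblot each extract beside whole cells, loading equal cell equivalents. Equal protein loading cannot tell you what fraction you recovered. Choose a volume that recovers nearly all the H3 and at least 70% of the H2B, and use it for every cow.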